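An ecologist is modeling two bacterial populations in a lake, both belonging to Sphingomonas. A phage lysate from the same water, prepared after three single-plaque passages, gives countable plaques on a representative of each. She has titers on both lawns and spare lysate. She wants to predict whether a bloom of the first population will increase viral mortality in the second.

Plaque counts arise by addition over whatever infectious particles a lysate holds. With phages A and B at concentrations a and b, the titer on host j is approximately a·e(A,j) + b·e(B,j), where e is plating efficiency. Two positive titers therefore fit either one shared phage or two specialists. Only a shared phage transmits the bloom's effect, and three passages do not guarantee b = 0.

Since titers cannot determine the number of terms, count them independently. Assemble the lysate's DNA reads de novo, examining each well-covered contig, suspect junction and mixed position. Look for distinct groups among many intact capsids and complete tails under the electron microscope. Because tails scale roughly with tape measure genes, two groups can be provisionally assigned using tail A / tail B ≈ gene A / gene B, if the tails differ well beyond scatter.

Then identify each term's contribution by genome-specific PCR on plaques from both hosts, including uninfected lawn controls. Couple the populations in the model only if the same phage replicates on both.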